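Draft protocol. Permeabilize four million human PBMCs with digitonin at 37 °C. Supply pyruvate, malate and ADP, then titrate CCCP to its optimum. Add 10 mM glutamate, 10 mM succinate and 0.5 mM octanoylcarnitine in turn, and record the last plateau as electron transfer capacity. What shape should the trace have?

Comments. Taking the last plateau as the highest assumes that each addition either helps or does nothing. Whenever one ingredient of a cumulative series inhibits, the readings that follow inherit the loss, since nothing is washed out.

Here, expect a rise with succinate and then, quite possibly, a step down. Octanoylcarnitine at this concentration can lower uncoupled flux in permeabilized PBMCs, so the recorded capacity would be too small. The evidence is limited to example traces, and neither the size nor the cause of the drop is established. Revise as follows.

1. Measure capacity on pyruvate, malate, glutamate and succinate alone, titrating CCCP again after the last substrate.
2. In a parallel, coupled chamber, give ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c.
3. Calculate fatty acid oxidation as the flux after cytochrome c minus the low-malate flux.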